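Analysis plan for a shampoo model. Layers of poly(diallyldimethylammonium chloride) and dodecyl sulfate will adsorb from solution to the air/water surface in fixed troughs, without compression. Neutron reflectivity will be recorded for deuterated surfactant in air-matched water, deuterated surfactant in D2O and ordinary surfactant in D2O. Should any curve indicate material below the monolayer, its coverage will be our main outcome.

Common coverage will be tested before it is adopted. Fitted coverage varies with isotopic combination in some adsorbed polyelectrolyte/surfactant layers. In spread hyperbranched polyethylene imine/dodecyl sulfate films at 40 mN/m, deuterated surfactant on D2O resolves no patches although the other two combinations jointly fit about 40%. Any similar disagreement here would distort a single fitted value.

We will fit shared coverage, then release each curve separately, permitting zero and presuming no direction. A comparably good shared fit will stand. Otherwise, we will retry it with alternative plausible polymer profiles and proton exchange fractions. Only persistent misfit will lead us to try separating that curve, with zero reported as "no structures resolved." An isotope claim will require a reproducible shift of the predicted size in baseline-subtracted, time-averaged ellipsometry on replicate layers at equal surface pressure.

A collaborator asks, "Can we count on separating the curve to sort this out?"

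No. It works for those spread films, but here the extra freedom could conceal a wrong model. We will keep coverage shared unless the plausible shared models fail.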